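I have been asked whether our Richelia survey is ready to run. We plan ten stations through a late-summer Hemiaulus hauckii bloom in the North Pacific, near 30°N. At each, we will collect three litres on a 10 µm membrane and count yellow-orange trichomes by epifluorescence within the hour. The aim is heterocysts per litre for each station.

Fading during storage would be most people's objection, but these filters will be read almost at once.

What bothers me is that a total rests on one way of showing up. Whatever exists in another state goes uncounted, and the method gives no warning. I remember that detergent agarose gels can make two vesicle preparations look alike although their small protein assemblies differ greatly, since the gels keep only resistant material and resolve small species poorly.

Our equivalent requirement is looking orange against a membrane. We could record nearly zero in water full of symbionts, so the plan is not ready.

It is known that Richelia in these blooms can fluoresce red, like the chloroplasts, and be hidden on filters. I will keep the membranes for host counts and add a gentle net tow at every station. We will count live cells from many chains on glass, then squash them lightly and tease out the contents. Any trichome with a terminal heterocyst will count, using optics that transmit red, and unreadable cells will be tallied separately. Heterocysts per litre will be hosts per litre × prevalence × mean heterocysts per positive host.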